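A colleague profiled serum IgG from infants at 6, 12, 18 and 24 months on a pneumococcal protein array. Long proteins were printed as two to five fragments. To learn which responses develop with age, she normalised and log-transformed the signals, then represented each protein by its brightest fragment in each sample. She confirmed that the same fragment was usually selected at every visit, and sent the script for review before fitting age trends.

The scoring needs another check before you fit anything. An immunodominant fragment may already be at a biological plateau, or at the assay's ceiling, by the first visit. Its value then sets the score throughout, however much the other responses grow. Confirming that the selected fragment never switches cannot detect this, because a high, flat fragment wins every time.

Please work through these steps.

1. For each infant and protein, calculate the Pearson correlation of normalised log signals across visits for every fragment pair. Average over pairs and infants, since four visits give noisy estimates.
2. Compare the averages with those of proteins near background. Real antigens should generally correlate better, so flag bright proteins that do not.
3. Plot each fragment against age, starting with flagged proteins. Distinguish a high, flat fragment with changing neighbours from a lone responder with silent neighbours. Inspect raw intensities for saturation.
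4. Keep consistently bright fragments, which may carry the strongest real response. If possible, probe the array with unrelated human monoclonal antibodies. A lack of binding argues against nonspecific capture.
5. Where a dominant fragment masks change, use (x₁ + … + xₖ)/k, the mean of all k log signals, including the dominant one. Use identical fragments at every age. Single-spot proteins keep their values.
6. Compare trends from the mean, the maximum and the individual fragments. If the mean still looks nearly flat, also report the dominant region and the remainder separately.

Step 5 is what changes the answer. If one of four fragments stays highest and flat while three rise by one log unit, your score moves by zero and the mean moves by 0.75.

Your current score remains reasonable where fragments move in parallel or only one unsaturated fragment responds. Evidence for masking is narrow, and saturation is an unproven explanation, so let your plots decide.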